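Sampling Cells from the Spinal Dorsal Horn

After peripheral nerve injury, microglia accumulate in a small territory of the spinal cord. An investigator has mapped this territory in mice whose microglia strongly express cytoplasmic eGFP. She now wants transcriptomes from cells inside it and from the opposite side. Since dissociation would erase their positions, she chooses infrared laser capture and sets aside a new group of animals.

Laser-capture transcriptomes come from cells that an operator has recognized in a frozen, sectioned and dehydrated specimen. Soluble eGFP usually shows poorly when that specimen was frozen untreated. Fixation seems the natural remedy, but even moderate crosslinking reduces the amount and quality of RNA recovered.

The decisive measure is to treat unfixed tissue with sucrose before freezing. In mouse brain, bright cells then remain identifiable, and the RNA integrity number (RIN) can exceed 8. That experience is limited to one laboratory, and spinal cord requires its own pilot.

Deliver 20 ml of phosphate-buffered saline (PBS) by perfusion, followed by 20 ml of PBS containing 20% sucrose. Immerse the cord overnight in PBS containing 30% sucrose, preferably refrigerated. Freeze it in isopentane at −40 °C, and store it at −80 °C for between one day and six months.

Collect 8-µm sections on glass at −25 °C, and keep them no longer than two days at −80 °C. Pass slides straight from the freezer through 70%, 95%, 100% and 100% ethanol, allowing one minute per bath, then through xylene twice for five minutes each. Dry them under vacuum for an hour or more.

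Work in controlled humidity and finish within three hours of removal. Locate cells at 20× and lift them with a spot of about 7.5 µm, resetting power and pulses for every slide. End each session by lysing the cells and freezing the lysate. Combine about 400 cells per sample for column extraction and ultra-low-input poly(A) library preparation. No crosslink reversal is needed.

Judge the pilot by visibility after full drying and the RIN of the remaining tissue. Reserve fixation or rapid immunolabelling for a failed pilot. After sequencing, assess housekeeping-normalized cell markers against whole cord, including macrophage and monocyte markers. Adjacent processes accompany captured cells, so verify important genes by in situ hybridization.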